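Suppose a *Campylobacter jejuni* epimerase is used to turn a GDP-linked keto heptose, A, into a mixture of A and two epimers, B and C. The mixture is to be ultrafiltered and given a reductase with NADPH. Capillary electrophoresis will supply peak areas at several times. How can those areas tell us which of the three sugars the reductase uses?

Begin with a balance for each isomer:

Loss = reduction + degradation + net conversion into other isomers.

Loss measures reduction only if the last two terms vanish or are accounted for. If B alone is reduced while A and C replenish it, all three fall. Such shared declines do occur with one *C. jejuni* epimerase, even after ultrafiltration.

Why? Residual epimerase is the likely source, but that is untested. Spontaneous change or activity in the reductase preparation would fit too. All enter the same term, so the remedy is the same: measure reduction through its products.

Follow products from within five minutes, before a good substrate is missed. Compare products, NADPH turnover and free GDP with a no-reductase control to account for degradation and comigration. Offer A without ever adding epimerase to see what it yields itself. Products unique to the full mixture point to B or C, so separate those possibilities by product configuration and, where possible, a brief incubation with a more selective epimerase.

Count an isomer as a substrate only when a product is tied to it.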